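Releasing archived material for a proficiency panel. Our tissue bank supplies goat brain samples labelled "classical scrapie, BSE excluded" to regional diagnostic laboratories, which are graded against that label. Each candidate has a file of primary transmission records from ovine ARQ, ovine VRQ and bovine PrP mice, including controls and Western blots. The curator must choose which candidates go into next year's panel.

1. Reopen any label based only on a 21K mouse blot. Genuine goat BSE produces that band in some animals, and a mislabelled sample would penalise laboratories that answer correctly.
2. Require separate blots for all positive mice and controls from the same line. Uniform controls from another ARQ line cannot predict yours.
3. Confirm that all three lines received one homogenate, so that their results are comparable.
4. Discard negatives that died before day 100, then multiply each line's positive proportion by a survival weight. Mean survival among positives earns 1.00 below 200 days, 0.83 in the 200s, 0.67 in the 300s, 0.50 in the 400s, 0.33 in the 500s and otherwise 0.17.
5. Withhold candidates whose VRQ value is strictly the lowest, because BSE behaves this way.
6. Release the rest only if their blots also support scrapie. Heavily diglycosylated 19K in bovine PrP mice points to BSE instead. Withhold poor transmitters too, since weak inocula distort the comparison.

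This rule has little validation, and none for mixed infections, so try it on the control records first.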